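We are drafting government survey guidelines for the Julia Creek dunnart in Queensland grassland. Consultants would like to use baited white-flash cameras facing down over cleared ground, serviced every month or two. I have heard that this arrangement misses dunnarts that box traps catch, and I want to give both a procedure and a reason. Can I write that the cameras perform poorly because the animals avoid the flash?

No, flash avoidance can go in only as a possibility. You can state that, in one Queensland grassland outside rat plagues, this arrangement confirms the dunnart at very roughly a tenth of the nightly box-trap rate, while beating traps for planigales and long-haired rats. Accepting every ambiguous image brings it to nearly half. Most likely each species reacts to the devices in its own way. The flash or the clearing might deter this one, but ageing bait or the time of year could account for some of the difference.

Say too that labs do not all get the same result, and require this procedure.

1. On an occupied grid, alternate traps and cameras in short blocks with bait of matching freshness. Include any infrared, horizontal or drift-fence arrangement being proposed, since each needs its own rate.

2. Separate camera events by ten-minute gaps, and tally them with and without uncertain identifications. Exclude other species, whose records do not measure dunnart detection.

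3. Divide independent detections by working trap-nights to obtain p for each method.

4. Set effort at ln(1 − C)/ln(1 − p) trap-nights, where C is the required chance of detection. Repeat using Poisson confidence limits on the count. Recaptures or a thinner population can make this effort too small.

5. Accompany every nil return with P = 1 − (1 − p)^n for the n trap-nights completed, and class it as inconclusive if P is low.

One workable trapping session uses 100 traps, 50 m apart, over seven nights in the cool, dry season. Bait them with 980 g of peanut butter to 250 g of raw bacon, replaced about every four days. During plagues, cameras are worth trying, as they can reveal dunnarts that traps miss, probably because rats occupy or spring the traps.

For ordinary years in that grassland, specify repeated box trapping, and give the detection rates as your reason.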